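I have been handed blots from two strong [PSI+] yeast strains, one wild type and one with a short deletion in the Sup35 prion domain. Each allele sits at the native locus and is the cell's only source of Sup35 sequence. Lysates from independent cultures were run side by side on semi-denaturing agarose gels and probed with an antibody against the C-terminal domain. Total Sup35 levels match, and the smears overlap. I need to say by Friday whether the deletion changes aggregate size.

Before I trust overlapping smears, I want to know what else was in the aggregates. A co-expressed, tagged NM fragment, which is Sup35 without its folded C-terminal domain, can erase a mutation's effect on size. That can happen even with one copy, the native promoter and the matching mutation. If these cells carried such a fragment, I would need to repeat the comparison without it.

They do not. Each allele is the only source of Sup35 in its strain, and the antibody detects that protein directly. This is already the comparison that decides the question, so I have no strains to rebuild and no tracer to validate.

I will read the blots in the usual way. I will choose unsaturated exposures, subtract background, plot intensity against migration distance and normalize each lane to its total signal. Then I will compare the position and spread of the smears within each gel. If the profiles agree within the variation between cultures, I will report that the deletion causes no detectable change in the size of SDS-resistant aggregates.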